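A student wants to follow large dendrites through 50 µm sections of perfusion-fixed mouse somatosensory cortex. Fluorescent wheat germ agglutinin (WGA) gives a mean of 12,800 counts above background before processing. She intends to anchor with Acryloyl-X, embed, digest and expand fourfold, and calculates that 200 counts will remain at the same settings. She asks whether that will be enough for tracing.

Expanded signal comes from label that stays attached to the gel and spreads through a larger volume. With retained fraction R and linear expansion E, I = I₀R/E³, here 200R counts.

Acryloyl-X couples amines, and WGA has few lysines, so R can fall well below the antibody figure of roughly half. Initial brightness cannot reveal R.

Preserving the pattern therefore requires independent anchors. Bind biotinylated WGA, then acrylamide-modified streptavidin, which copolymerizes. Anchor, gel, digest, wash, and read out with biotin-coupled fluorophore.

The evidence is qualitative and varies by lab, so she should compare both labels in expanded sections.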